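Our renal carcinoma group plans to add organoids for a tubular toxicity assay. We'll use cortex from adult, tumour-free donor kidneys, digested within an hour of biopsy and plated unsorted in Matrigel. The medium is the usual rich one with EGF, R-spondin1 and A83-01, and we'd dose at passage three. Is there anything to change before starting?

People will ask about tissue deteriorating in storage, but an hour leaves little time for that. The other thing that sounds familiar is unsorted tissue in a rich medium, which can let an unwanted population outgrow the intended one. That happens when the supplements favour the wrong cells. In adult renal cancer cultures, R-spondin1 and A83-01 help contaminating normal epithelium, so your colleagues should omit them, keep EGF, and confirm with parallel withdrawals on tumour and normal tissue.

Your source is tumour-free cortex, however, and normal tubular epithelium is exactly what your assay needs. Those two supplements support the cells you want, and removing either would be expected to reduce your yield. Keep all three factors, expand in the rich medium, and dose at passage three as planned.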